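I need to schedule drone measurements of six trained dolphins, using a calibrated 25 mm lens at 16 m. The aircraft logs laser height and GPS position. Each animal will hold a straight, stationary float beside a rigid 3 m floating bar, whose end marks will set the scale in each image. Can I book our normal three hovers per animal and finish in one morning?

Swimming movements would be the obvious reason to want more replicates, but these dolphins will be holding still.

What makes me pause is the short working distance. When a range reading converts pixels to metres, its error weighs more heavily the closer the camera is. Laser-scaled dolphin lengths scatter two to three times more at 16 m than at 40–50 m, probably because height is uncertain by 0.3–0.4 m. That would demand many extra hovers.

For that to happen, though, the height reading must enter the calculation. Mine is dolphin pixels divided by bar pixels, times 3 m, with both objects at the surface in the same frame. A bad laser reading changes neither count. I'll keep 16 m and book the eighteen hovers for one morning.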